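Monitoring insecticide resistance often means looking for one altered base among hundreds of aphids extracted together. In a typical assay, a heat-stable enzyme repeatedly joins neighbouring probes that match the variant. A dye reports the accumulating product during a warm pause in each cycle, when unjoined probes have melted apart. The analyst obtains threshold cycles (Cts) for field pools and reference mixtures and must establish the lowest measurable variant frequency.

In real-time ligase chain reaction, the reading pause should be counted as ligation time. A melting temperature (Tm) is only the midpoint of a transition, and probes still pair briefly 5–10°C above it. The ligase probably seals some of these pairs, creating false templates. An additional ten seconds can raise detection and quantification limits roughly threefold, although the customary checks of linearity and efficiency remain satisfactory.

Program the minimum pause that gives reliable fluorescence, which may be 15–30 seconds depending on the instrument. On each strand, pair a probe of Tm 65–67°C with one of 69–70°C, and ensure that the product melts at least 10°C higher.

Judge candidate programs by their background. For each, fit the reference mixtures to Ct = a + b × log10(frequency) and measure about 25 susceptible samples, obtaining mean m and standard deviation s. Select the program that minimises 10^((m − k × s − a)/b), where k is 3 for detection and 10 for quantification. This comparison is necessary because the effect has not been widely characterised across SNPs.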